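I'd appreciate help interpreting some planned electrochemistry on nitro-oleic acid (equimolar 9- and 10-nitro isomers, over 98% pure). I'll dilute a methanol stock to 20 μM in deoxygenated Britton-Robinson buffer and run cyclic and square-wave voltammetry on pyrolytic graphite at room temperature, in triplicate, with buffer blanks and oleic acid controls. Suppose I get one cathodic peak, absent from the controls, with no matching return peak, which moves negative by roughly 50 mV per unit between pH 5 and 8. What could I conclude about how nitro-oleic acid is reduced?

A peak missing from both the buffer and oleic acid points to the nitroalkene group, and deoxygenation makes oxygen an unlikely source. The absent return peak means that reduction is irreversible on the timescale of your scan, because either electron transfer is slow or the first product quickly reacts further. A single peak is reasonable for the mixture, since the two isomers have almost identical surroundings at the nitro group.

The negative shift with rising pH shows that protons take part. Your slope is near the 59 mV per unit expected at room temperature for equal numbers of protons and electrons. For an irreversible wave, however, it also depends on the transfer coefficient, so that ratio is suggestive only.

Could the shift instead reflect ionisation of the carboxyl group? It is separated from the nitroalkene by a long saturated chain, so it might alter adsorption, but it is unlikely to produce a steady shift totalling about 150 mV. Proton uptake during reduction explains that much better.

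You could conclude that nitro-oleic acid undergoes an irreversible, proton-coupled reduction at its nitroalkene group between pH 5 and 8, with the two isomers unresolved. This is compatible with the familiar four-electron, four-proton conversion of a nitro group to a hydroxylamine, which here could tautomerise to an oxime, although these measurements do not establish the electron count or product.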